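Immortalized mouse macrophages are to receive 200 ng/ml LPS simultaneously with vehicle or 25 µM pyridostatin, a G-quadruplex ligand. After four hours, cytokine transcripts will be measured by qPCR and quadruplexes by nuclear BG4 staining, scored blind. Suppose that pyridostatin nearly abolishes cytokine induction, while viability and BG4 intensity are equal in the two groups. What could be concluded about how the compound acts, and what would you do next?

Model answer: Cell death could explain a fall in cytokines, but equal viability sets that aside.

The weakness is that target engagement is being inferred from a single late measurement, made only in the presence of another perturbation. When a target is continually formed and removed, two treatments together can change that turnover, so that its final abundance no longer reflects earlier binding.

Here the target is the quadruplex, and the other perturbation is LPS. One proposal is that pyridostatin stabilizes short-lived quadruplexes, which shuts down transcription and removes the single-stranded DNA needed to form them. Whatever the true cause, the stain would understate the ligand's activity, inviting the unsupported conclusion that cytokines fall through some unrelated target.

In these cells, LPS delivered with or ahead of pyridostatin can eliminate the BG4 increase, while co-treatment continues to inhibit cytokines. The supposed result therefore establishes cytokine suppression and leaves stabilization undecided.

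The next experiment should compare pyridostatin with vehicle in unstimulated macrophages, still at 25 µM for four hours. Mean BG4 intensity per nucleus should be expressed relative to vehicle in each of three independent experiments. Ratios consistently above one would not prove that quadruplexes cause the cytokine change, or remain elevated during co-treatment. They would support the narrower claim that the compound stabilizes quadruplexes in these cells at this dose.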